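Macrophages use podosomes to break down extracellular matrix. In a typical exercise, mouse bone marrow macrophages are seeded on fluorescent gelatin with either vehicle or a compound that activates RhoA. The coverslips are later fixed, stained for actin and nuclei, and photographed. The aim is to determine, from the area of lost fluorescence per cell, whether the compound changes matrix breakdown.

A treatment that alters contractility may make cells tear a coating that withstands controls. Counting all dark pixels would then exaggerate digestion in that group alone. Before thresholding, examine coded raw images from every condition alongside actin. Digestion usually lacks bright borders, whereas tears have sharp edges beside bunched gelatin. Exclude tears and folds from background estimation and measurement, apply a common threshold, and divide by nuclei in the remaining regions. Report torn area and the fraction of cells excluded. This distinction rests on qualitative evidence, but it can be tested with a metalloprotease inhibitor, under which tears should persist.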